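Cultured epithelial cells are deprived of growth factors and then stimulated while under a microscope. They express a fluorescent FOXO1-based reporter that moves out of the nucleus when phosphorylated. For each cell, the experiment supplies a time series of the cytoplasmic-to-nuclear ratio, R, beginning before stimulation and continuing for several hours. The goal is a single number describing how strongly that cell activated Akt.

First find when the response becomes dependent on Akt, and score only from then onward. To see why, approximate the change from baseline as a sum:

ΔR_vehicle(t) = A(t) + B(t).

Here A is Akt's contribution, and B is other stimulus-driven export, probably caused by other kinases. Both are zero before stimulation, so baseline subtraction cannot remove B. An early peak therefore overstates A.

Full Akt inhibition removes A, leaving ΔR_inhibitor(t) ≈ B(t). Because B is transient, inhibited cells show a rise followed by suppression. Dividing the population median changes gives:

f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t) ≈ B / (A + B).

Wherever f stays near zero, the response is essentially A. The contributions may not add exactly, so use f to choose a window. Require agreement between two distinct Akt inhibitors to guard against either drug's peculiarities.

In MCF10A cells given EGF plus insulin, B fades in roughly an hour, which suggests:

Score = median R over 90 to 360 minutes − median R over the hour before stimulation.

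That timing rests on one reporter design and setting, so measure f in yours.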